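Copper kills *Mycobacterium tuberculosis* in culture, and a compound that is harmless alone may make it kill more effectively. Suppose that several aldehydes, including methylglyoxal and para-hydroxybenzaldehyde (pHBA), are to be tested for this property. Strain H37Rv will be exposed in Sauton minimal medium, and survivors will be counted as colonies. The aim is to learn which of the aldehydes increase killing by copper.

A quick screen on a single schedule can classify a real sensitizer as inactive or protective. Methylglyoxal strongly increases killing when it arrives with copper, whereas pHBA increases killing when it arrives a day earlier. Bench experience is that exchanging these timings can reverse the outcome: methylglyoxal pretreatment leaves more survivors than copper alone, and simultaneous pHBA appears to protect. The reasons have not been established.

Add freshly diluted methylglyoxal, at a dose that is nontoxic alone, together with copper. Add pHBA at 1.2 mM, 24 hours before copper. Use several copper concentrations, since sensitivity shifts between runs, and include time-matched untreated, copper-only and aldehyde-only controls. Plate after 10 days at 37°C.

For every other aldehyde, split one culture and give a nontoxic dose either 24 hours before or together with partly lethal copper. Both arms receive copper at the same moment, and each has its own controls. Repeat independently and report both timings. If neither works, confirm that copper alone leaves countable survivors, then vary dose and lead time. Otherwise, adopt a schedule that leaves fewer survivors than copper alone.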